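Does a mutation do only what its label says? To identify antibodies against a gap in the sugar coat of HIV's envelope, researchers restore a missing sugar and see which antibodies stop working. That change also blocks antibodies against an adjacent site, so the gap receives too much credit.

The standard "inactive" mutant of the yeast lipid pump Drs2p also exceeds its label. Replacing its phosphorylated aspartate stops the pump, but sharply cuts the yield of both subunits as well, perhaps because they hold together poorly. Both designs disturb something that their users take for granted.

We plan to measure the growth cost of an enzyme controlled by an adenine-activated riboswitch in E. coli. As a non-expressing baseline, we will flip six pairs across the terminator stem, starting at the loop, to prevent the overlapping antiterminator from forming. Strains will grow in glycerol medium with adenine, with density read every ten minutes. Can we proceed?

Our baseline is likewise defined by what a mutation is supposed to do. Antitermination is the intended loss, while the terminator is exposed to incidental harm, as the adjacent antibody site and the pump's yield are. If it leaks, both strains will make enzyme, and we will underestimate the cost.

Matching pairing, GC content and U-tract does not guarantee termination. Four loop-end flips can already leave a switch stuck on. The cause is undetermined and the figure applies to one terminator, so establish the baseline first:

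1. Build mutants with one, two, three and more flips, separately from each end of the shared segment.
2. For each, and for wild type, make fluorescent reporters with and without the aptamer, including the upstream antiterminator strand in the deletion.
3. Calculate readthrough as (F − B)/(C − B), where F is terminator-only fluorescence, B is cellular background and C is fluorescence without a terminator.
4. Use the smallest mutant with near-wild-type readthrough whose full switch stays off with and without adenine.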